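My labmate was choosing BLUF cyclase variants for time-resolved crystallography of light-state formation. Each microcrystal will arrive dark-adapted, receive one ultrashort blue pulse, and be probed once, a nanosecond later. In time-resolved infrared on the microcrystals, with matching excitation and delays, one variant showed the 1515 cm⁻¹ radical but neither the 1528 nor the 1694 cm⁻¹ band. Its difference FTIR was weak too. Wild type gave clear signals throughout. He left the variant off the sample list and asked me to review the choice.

His choice is sound. Spectra like these mislead when they are used to predict catalysis under continuous light. There, repeated excitation can accumulate a long-lived state despite a poor yield, and protein that is active in darkness can turn over substrate while cancelling out of the FTIR. That question would call for visible spectra under sustained illumination and direct light and dark assays.

Here, each crystal receives a single pulse. Nothing has a chance to accumulate, so the yield per excitation is exactly the quantity he needs, and he measured it in the same material at the relevant delay. Any molecules already in a lit-like conformation would also cancel from the crystallographic difference map, so they could not rescue the experiment. The clear wild-type bands show that the infrared measurement could detect the product.

He should go ahead with the list as drawn up, giving the beamtime to wild type and any variants with a clear light-state carbonyl. No enzyme assay is needed for this decision. His notes can give the reason as "no detectable light state after one pulse."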